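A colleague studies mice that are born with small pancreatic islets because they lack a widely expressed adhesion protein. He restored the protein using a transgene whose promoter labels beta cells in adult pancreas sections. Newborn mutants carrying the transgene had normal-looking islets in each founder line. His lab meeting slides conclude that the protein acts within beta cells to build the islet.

Data like these arise whenever a transgene supplies protein to the cells that need it before birth, whether or not they are the intended cells. Adult sections cannot identify those cells, and all the founders share one promoter. Worm researchers face the same uncertainty with pgp-12, an "excretory-specific" promoter also active elsewhere in embryos.

He should map his fragment's expression across embryonic tissues before and during islet formation. He should then confirm by rescue or depletion with a driver verified at those stages. Until then, action within beta cells is plausible but unproven.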